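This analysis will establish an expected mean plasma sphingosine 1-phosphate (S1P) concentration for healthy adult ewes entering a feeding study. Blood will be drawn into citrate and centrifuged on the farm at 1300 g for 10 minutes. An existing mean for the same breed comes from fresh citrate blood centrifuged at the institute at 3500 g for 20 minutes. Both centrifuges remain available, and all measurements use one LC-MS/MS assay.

Most analysts would begin by adjusting the institute mean upward, assuming that the slower farm spin leaves more S1P-laden platelets. That prediction can point the wrong way. In human citrate plasma, 1000–2000 g for 10 minutes can already eliminate most of the platelet contribution, while at least 2000 g for 20 minutes can increase S1P modestly. Release from compacted erythrocytes is one unconfirmed explanation. The evidence is limited and conflicts between laboratories, so we will verify the direction in sheep.

1. We will split fresh blood from each ewe in a pilot group between the protocols and process both portions immediately.

2. We will count residual platelets using settings validated for sheep. These counts govern the prediction, because laboratories obtain different clearance from similar spins and the cause is unknown.

3. If farm plasma is platelet-rich, we will expect a substantial excess of S1P. We will then add a second spin of the separated plasma, at 15,000 g for 10 minutes before freezing, and repeat the pilot.

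4. If both preparations are depleted of platelets, we will expect farm values somewhat below institute values. Only in that case may 0.9 serve as a placeholder multiplier. It is a guess and will not enter the final analysis.

5. We will harmonize the correction for citrate dilution, nominally 10%, across pilot and historical data.

6. For each ewe, we will calculate r = ln(farm/institute). The conversion factor will be exp(mean(r)), with a 95% interval of exp(mean(r) ± t × SD(r)/√n), using n − 1 degrees of freedom for n ewes. The expected mean will be the institute mean multiplied by this factor, whichever direction it takes.

7. Where an ovine assay is available, we will examine Spearman correlation with apolipoprotein M. Weak correlation alongside high S1P will prompt checks for platelets or clotting, although strong correlation will not rule out a spin effect.

The converted mean will apply only to promptly processed citrate plasma.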